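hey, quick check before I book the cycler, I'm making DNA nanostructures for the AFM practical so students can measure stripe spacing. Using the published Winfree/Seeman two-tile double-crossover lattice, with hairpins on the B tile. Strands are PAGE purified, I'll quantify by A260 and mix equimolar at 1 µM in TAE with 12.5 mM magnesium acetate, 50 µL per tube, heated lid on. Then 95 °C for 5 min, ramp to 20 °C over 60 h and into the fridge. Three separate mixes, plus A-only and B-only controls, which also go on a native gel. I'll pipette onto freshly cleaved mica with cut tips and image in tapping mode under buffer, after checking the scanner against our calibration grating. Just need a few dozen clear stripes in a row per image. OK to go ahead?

A few dozen stripes sets a fairly modest size requirement. Depending on which version of the tiles you ordered, the hairpin rows should be roughly 25 to 32 nm apart, so you need about a micrometre of ordered lattice. That is within the normal reach of this design, and the spacing is comfortably resolved by an ordinary tip in liquid.

The failure your single-tile controls would miss is that both tiles form properly but join into only small patches. Unequal strand amounts or rapid cooling could cause this. However, purified strands quantified by A260 should be balanced well enough, and cooling at about 1.25 °C per hour lets the tiles form before their sticky ends pair, with time for mistakes to reverse. Evaporation over 60 hours could concentrate the salts, but 50 µL in properly closed tubes under a heated lid should tolerate the run. Five minutes at 95 °C is also too brief to cause much damage.

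Good lattices could still be lost on the way to the microscope. Large sheets tear easily, but cut tips reduce shear, and you can use fragments. Refrigeration stabilises the sticky ends, while 12.5 mM magnesium supports both assembly and adhesion to mica. Imaging under that buffer avoids drying artefacts. At 1 µM you may see overlapping or folded sheets, but these are recognisable, and you only need to find a flat region.

Finally, the students could get a convincing but wrong spacing. Tip broadening makes the stripes look wider without moving their centres, and the grating checks the scanner scale. Drift can skew an image, but it should be a small error for a classroom measurement averaged over dozens of repeats.

I would book the cycler and go ahead as planned. The remaining risk is mostly spending some time hunting for a clean patch, and I am fairly confident that three separate mixes will give you enough striped lattice for the practical.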